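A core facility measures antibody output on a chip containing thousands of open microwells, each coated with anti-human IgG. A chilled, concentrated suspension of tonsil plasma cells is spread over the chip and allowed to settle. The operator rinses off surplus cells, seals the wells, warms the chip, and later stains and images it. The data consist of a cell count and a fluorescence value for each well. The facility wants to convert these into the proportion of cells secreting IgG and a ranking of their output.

The coating is already active while the wells are open to one common pool of cells. Sealing later cannot undo what binds during that period.

Write the signal in a well as S = B + kqt, valid until the coating nears saturation. Here q is the occupant's secretion rate, t is the warm incubation time, k covers capture and detection, and B is IgG collected during loading.

A warm plasma cell exports roughly 10,000 antibodies per second. Chilling slows release without abolishing it, and B draws on the whole suspension. A well with q = 0 can therefore look positive. Rinsing leaves bound IgG in place, and subtracting an average B leaves its variation between wells. We must keep B from forming, while preserving k and keeping t short.

1. Clear dead cells and debris on a density gradient, then wash and chill the cells.
2. Before they touch the chip, add unconjugated anti-IgG to about 25 µg/mL. This intercepts stray IgG in solution and is the decisive step.
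3. Load the suspension cold, with the blocker still in it.
4. Gently rinse twice with cold buffer and replace it with blocker-free medium. Any blocker sealed inside would reduce k.
5. Seal and hold at 37 °C for about 30 minutes. With longer times, strong and moderate secretors approach the same ceiling.
6. Chill, stain for captured IgG and surface IgM and IgA, and image.
7. Compare empty wells and wells holding IgM or IgA cells with a chip never exposed to cells. The 90th percentile of those negative cells is a workable cutoff, though it passes 10% of them by definition.

The dose and timing are borrowed from nanovials, where the evidence is itself limited. Load chips with and without blocker, looking for dimmer negatives and an intact bright population, and run a time course before incubating longer.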